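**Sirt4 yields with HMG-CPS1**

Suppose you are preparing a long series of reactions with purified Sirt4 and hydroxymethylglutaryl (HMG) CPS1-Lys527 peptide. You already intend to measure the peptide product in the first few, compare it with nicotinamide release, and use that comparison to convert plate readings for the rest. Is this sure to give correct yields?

Measuring product against standards is sound, but carrying one conversion factor through the series is not guaranteed to work. In this reaction, nicotinamide release runs at two to three times the deacylation found by mass spectrometry. Whether the ratio holds steady as conditions change is unproven, so establish that for your series first.

1. **Set up matched reactions for LC-MS and the coupled assay.** Start with 5 µM Sirt4, 500 µM peptide and 2 mM NAD⁺ at room temperature. The comparison only has meaning under identical conditions.
2. **Include a no-peptide blank.** This accounts for background NAD⁺ breakdown, although it leaves the HMG-dependent gap in place.
3. **Quench aliquots at 0 and 60 minutes.** An equal volume of 0.5% trifluoroacetic acid stops the reaction. Allow for the twofold dilution when calculating concentrations.
4. **Take acetyl-CPS1 through both assays.** The readouts agree for this substrate, so a mismatch points to a fault in your setup.
5. **Quantify HMG substrate and deacylated product against their own standards.** Confirm that the fall in one matches the rise in the other. The two may ionize differently, which the acetyl control cannot reveal.
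6. **Calculate f = deacylated peptide / blank-corrected nicotinamide.** Use your calibrated values. Simply dividing by two or three would borrow a ratio that might include detection bias.
7. **Repeat across the times and concentrations you plan to use.** A single condition cannot show whether f drifts.

If f is stable, try product = f × nicotinamide as your first correction, using blank-corrected readings within the range you checked. If it drifts, take every yield in the series from calibrated LC-MS.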